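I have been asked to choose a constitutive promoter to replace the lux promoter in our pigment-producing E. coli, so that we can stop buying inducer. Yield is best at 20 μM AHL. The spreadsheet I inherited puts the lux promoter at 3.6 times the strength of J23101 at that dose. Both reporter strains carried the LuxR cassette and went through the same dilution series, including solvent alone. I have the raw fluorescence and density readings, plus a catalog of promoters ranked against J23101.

Before I shop for a strength of 3.6, I need to look at what it was divided by. Those reference cells had LuxR and AHL, a combination that can repress J23101. A fractional loss r multiplies the apparent strength by 1/(1 − r), which at this dose could mean fourfold or more. I might pick a far stronger promoter than the pathway needs.

The solvent-only reference wells let me repair this. I will subtract backgrounds, average S = (dF/dt)/OD over exponential growth, with F as fluorescence and OD as optical density, and divide S for the induced lux promoter by S for undosed J23101. That gives my target in Relative Promoter Units, with the LuxR burden still matched.

Simply dividing 3.6 by four would be guessing, because the effect is thinly documented. The dosed reference will tell me our own loss through r = 1 − S(with AHL)/S(without AHL). To confirm the cause, I will check that AHL spares both J23101 without LuxR and PlacIQ with LuxR. My recommendation will state which reference I used.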